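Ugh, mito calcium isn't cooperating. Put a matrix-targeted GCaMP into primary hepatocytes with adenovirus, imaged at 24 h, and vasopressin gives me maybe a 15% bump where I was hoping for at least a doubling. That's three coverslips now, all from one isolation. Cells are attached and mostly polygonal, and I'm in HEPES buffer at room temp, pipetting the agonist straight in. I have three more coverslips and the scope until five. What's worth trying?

Warm the next coverslip to 35 to 37 °C and give it a maximal dose, 100 nM vasopressin from a fresh aliquot. My best bet is a weak stimulus, since room temperature slows signaling and a small pipetted volume mixes poorly. Check that the buffer has 1.3 to 2 mM calcium, allow ten minutes to settle, and add the agonist as an equal volume of warm 2x solution. Follow it with 100 µM ATP, then 5 to 10 µM ionomycin, so that this one coverslip tells you where the problem lies.

While it warms, reanalyze a movie cell by cell with background subtracted. Hepatocytes are strongly autofluorescent in green, which can shrink a real doubling to a small bump, and averaging the field hides asynchronous responses. Use uninfected cells to estimate that background, and check that the sensor looks mitochondrial.

If ATP works but vasopressin doesn't, suspect the peptide or the receptors, which decline in culture and are sparse in human hepatocytes. Use ATP or 10 to 50 µM phenylephrine on the remaining coverslips. If only ionomycin works, the sensor is fine and the problem is upstream. Load the second coverslip with a cytosolic dye, ideally a red one, to see whether the cells release calcium at all.

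If even ionomycin does little, look at the resting brightness. Bright mitochondria suggest that the sensor is already near saturation, often because the cells are stressed and calcium loaded. Ionomycin in calcium-free buffer with 2 mM EGTA on the second coverslip should then produce a large fall. Dim cells suggest too little expression, so leave the remaining coverslips until 48 hours.

Keep the last coverslip for repeating whichever condition works. If none does, I wouldn't abandon the sensor over one isolation. Next time, aim for viability above 85%, try a few virus doses, and check the vasopressin response with a cytosolic dye on the day of plating.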